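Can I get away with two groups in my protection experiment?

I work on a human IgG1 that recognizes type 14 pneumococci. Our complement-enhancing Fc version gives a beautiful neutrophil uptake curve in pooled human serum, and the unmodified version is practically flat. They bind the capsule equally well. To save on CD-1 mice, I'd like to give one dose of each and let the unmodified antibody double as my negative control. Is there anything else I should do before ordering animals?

**Best answer**

Repeat the titration in 2.5% CD-1 serum, with a heat-inactivated CD-1 control alongside. Your flat antibody may work quite well with mouse complement and go on to protect the animals. You would then have no negative control and a much smaller difference than you budgeted for.

Don't be put off by talk of feeble mouse complement. At 2.5% it works with human neutrophils, and you need more only if a positive control hardly clears background. Run 2.5% pooled human serum, depleted of IgG and IgM, on the same day.

Since binding already matches, make twofold dilutions of both antibodies from about 8 µg/mL. Incubate them with serum and fluorescent bacteria, ideally your challenge strain, for 20 minutes at 37°C. Add neutrophils at one per ten bacteria, shake for 30 minutes, and fix.

Each serum needs wells without antibody, wells with irrelevant IgG1, and both candidates in serum treated at 56°C for 30 minutes. Uptake that depends on complement should vanish in those last wells. Use a confocal microscope to make sure the bacteria are inside.

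For each serum, read off the concentrations giving the same mean neutrophil fluorescence and calculate wild type divided by mutant. You have only a lower bound if the wild type never gets there. Keep the raw numbers, because setting the wild type to 1 would erase any improvement it makes in mouse serum.

Base your animal choices on the mouse result. The human result speaks to clinical promise, which you should confirm in 5% normal human serum. Ideally your candidate is active in both.

In the animals, use a real negative control and give the wild type at both the mutant's dose and roughly triple that. Follow bacteremia and survival separately by sex, since day-one lung counts may not distinguish the antibodies. Expect a possibly narrower lead for the mutant, not a reversal. This has little evidence behind it beyond one antibody and its variants, so those extra groups are your check. The plate cannot give you a validated dose.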